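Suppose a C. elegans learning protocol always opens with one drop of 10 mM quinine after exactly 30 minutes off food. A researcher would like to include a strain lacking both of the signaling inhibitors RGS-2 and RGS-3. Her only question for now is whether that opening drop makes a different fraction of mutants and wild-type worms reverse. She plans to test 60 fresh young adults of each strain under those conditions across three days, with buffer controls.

Each worm either reverses within four seconds of contact or does not. If k of n respond, p = k/n estimates the response probability for that strain, dose and wait. For independent animals, its variance is approximately p(1 − p)/n.

Variances of independent groups add, so the difference d = p₁ − p₂ has the standard error

SE = √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂].

Trouble arises when d is taken to describe other waits. In C. elegans, mutants lacking either inhibitor pass from poor avoidance of 10 mM quinine at 10 minutes to normal avoidance, plus hypersensitivity to 1 mM, at 30. The double mutant takes roughly 45 to 60 minutes. Describing the genes' effects therefore requires both doses at 10, 30, 45 and 60 minutes.

Here the protocol fixes the dose and wait, and the question concerns only that drop. Later recovery cannot alter the answer.

She should run the comparison as planned and report d ± 1.96 SE with the dose and wait, substituting a score interval if either fraction lies near zero or one.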